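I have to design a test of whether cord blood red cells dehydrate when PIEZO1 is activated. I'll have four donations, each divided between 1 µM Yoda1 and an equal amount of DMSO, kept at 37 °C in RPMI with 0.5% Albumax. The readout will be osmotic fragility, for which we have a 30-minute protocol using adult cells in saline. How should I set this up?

Someone will ask about solvent damage to the membranes, but both arms get the same DMSO. The harder matter is when to stop, given unfamiliar cells and only a fast, familiar case to go by. Until enough time has passed, "not yet" and "never" give identical readings. Frog oocytes injected with polycystin-2 mRNA show no channel current after the customary few days, but do after a week, possibly because the protein reaches the surface slowly.

Our half hour is the customary wait here. If I copied it and got overlapping curves, I might blame newborn physiology for a delay that comes with the medium. Even adult cells, which dehydrate within 30 minutes in saline with 2 mM calcium, take about 6 hours at this dose in RPMI/Albumax, and look like vehicle for the first 3 or so. Low calcium is probably responsible. I suspect that cord cells lag as well, though only a time course will tell.

I'll therefore take paired samples at 0.5, 3, 6 and 24 hours, looking for a fall in the tonicity that lyses half the cells. Adult cells dosed for 30 minutes in the calcium saline will be my positive control, with cord cells beside them. Once I've bracketed the onset in medium, I'll add times in between.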